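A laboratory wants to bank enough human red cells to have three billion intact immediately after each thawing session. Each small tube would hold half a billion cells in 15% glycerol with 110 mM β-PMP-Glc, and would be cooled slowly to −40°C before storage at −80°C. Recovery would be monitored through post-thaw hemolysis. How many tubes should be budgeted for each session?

A ruptured cell releases its hemoglobin, so the fraction of hemoglobin released, H, estimates the fraction of cells lost. A tube starting with N cells therefore yields N(1 − H), and a target of T cells requires T/[N(1 − H)] tubes.

It is tempting to treat H as fixed by the recipe, but with this additive it depends on the minutes before cooling. Tubes frozen directly after mixing, or after up to ten minutes on ice, retain only about a fifth of their cells. The requirement is then 3/(0.5 × 0.2), or 30 tubes. Glycerol alone, preserving roughly a third, would need about 18.

Five to ten minutes at room temperature brings survival with the additive to about half, giving 3/(0.5 × 0.5), or 12 tubes. That figure assumes every tube gets the same exposure. Filling a large bank in one go could leave early tubes waiting 30 minutes, which lowers recovery again.

Prepare the bank in small, staggered batches, time 5–10 minutes at room temperature for each, and budget about 12 tubes per session plus spares.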